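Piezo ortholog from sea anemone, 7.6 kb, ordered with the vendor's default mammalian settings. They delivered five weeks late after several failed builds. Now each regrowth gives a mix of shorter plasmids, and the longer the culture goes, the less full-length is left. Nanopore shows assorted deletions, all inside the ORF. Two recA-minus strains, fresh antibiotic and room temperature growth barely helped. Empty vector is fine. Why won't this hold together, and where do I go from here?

Your ORF is probably toxic to E. coli. Mammalian codon optimization can leave cryptic bacterial promoters, so deletion mutants outgrow intact clones, even in recA-minus strains.

- First, retransform the original DNA into CopyCutter EPI400, or move the insert into a single-copy vector. Pick small colonies, grow at 25 to 30 °C and harvest early.
- Check your nanopore breakpoints. Recurring junctions at direct repeats suggest those need recoding, while scattered junctions favor toxicity.
- For a lasting fix, resynthesize with automatic optimization off and without predicted bacterial promoters, and add an intron containing stop codons in or just before the commonly deleted region. Confirm splicing in your cells. Consider also choosing synonymous codons as different as possible from the native and failed sequences, to disrupt unrecognized motifs. This is unproven for Piezo, so check stability after regrowth.

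Ask the vendor which strain and conditions finally worked, and sequence every prep. If rebuilding fails, use cell-free amplification of verified DNA for transfection.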